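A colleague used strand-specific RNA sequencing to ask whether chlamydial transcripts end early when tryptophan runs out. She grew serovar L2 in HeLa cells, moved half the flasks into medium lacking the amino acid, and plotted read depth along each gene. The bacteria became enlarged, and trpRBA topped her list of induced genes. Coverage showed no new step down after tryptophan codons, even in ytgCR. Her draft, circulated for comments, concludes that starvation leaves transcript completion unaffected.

Most people would start as she did, by omitting tryptophan and checking the familiar stress markers. However, aberrant forms and roughly 100-fold trpRBA induction can both appear under conditions too mild to polarize ytgCR, meaning to deplete its downstream RNA. Deeper sequencing cannot reveal a drop that the treatment never caused.

I recommend new libraries from cultures given 120 µM indolmycin between hours 8 and 28 of infection. It blocks tryptophanyl-tRNA charging and belongs in tryptophan-free medium, where competition is minimal. She should retain replete and withdrawal-plus-vehicle flasks, then confirm with titrated interferon-gamma.

Before sequencing, she should verify by qPCR that treatment lowers ytgD:ytgA relative to replete cultures, where ytgD already runs at least fivefold lower. For each gene, she can then divide mean depth after the codons by mean depth before them and compare conditions, using tryptophan-free groEL_1 to expose general coverage bias.

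The treatment difference is supported by only one gene, so those parallel arms matter. Her present draft can claim only that no polarity was detected under medium-only limitation.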